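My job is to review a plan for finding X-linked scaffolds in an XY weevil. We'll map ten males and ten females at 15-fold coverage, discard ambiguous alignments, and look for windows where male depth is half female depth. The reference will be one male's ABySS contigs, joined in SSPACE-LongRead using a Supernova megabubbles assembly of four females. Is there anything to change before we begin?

This measurement assumes one place in the reference for each place in the genome, yet one ingredient lists alternatives side by side. Something used as a framework can leave its own sequence in the finished product. Once two alleles stand as two loci, they compete for the same reads.

The megabubbles guide holds both phased haplotypes, including those of the X, and pooling probably adds more redundancy. I'd expect many or most complete BUSCOs to be spuriously duplicated. Depth in those regions would be split or filtered away in both sexes, leaving noisy ratios, and we could miss X-linked regions or count them twice.

The guide has to change, since starting from clean contigs won't keep its extra copies out. I'll request one female's linked reads, exported as pseudohap2, and use a single pseudo-haplotype. That can still contain haplotigs, so I'll count duplicated BUSCOs, compare its length with her k-mer estimate, and look for half-depth regions using her own reads, in which the X should have full depth. If haplotigs show up, I'll run Purge Haplotigs and verify the result before we scaffold.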